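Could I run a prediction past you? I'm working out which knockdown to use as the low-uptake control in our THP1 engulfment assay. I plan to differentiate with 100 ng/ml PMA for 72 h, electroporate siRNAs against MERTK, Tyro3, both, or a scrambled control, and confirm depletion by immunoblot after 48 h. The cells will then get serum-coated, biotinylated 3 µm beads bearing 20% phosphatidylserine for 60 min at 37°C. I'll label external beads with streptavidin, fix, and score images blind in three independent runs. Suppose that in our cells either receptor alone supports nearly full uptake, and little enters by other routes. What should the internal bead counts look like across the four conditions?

If either receptor can carry nearly the whole load, removing one leaves the other to do the job, and only removing both should matter. Suppose, though, that your blots looked good and the double knockdown still gave high counts. There are two places I would look.

The first is residual receptor. A blot averages over the population, so it can't show whether a minority of cells escaped electroporation, or whether a little surface receptor still supports uptake. Both siRNAs enter together, however, so most cells that lose one receptor should lose the other. If roughly a fifth escaped, you would retain roughly a fifth of control uptake, which raises the floor without changing the ranking. Erasing the effect would require the small remainder after strong depletion to support full uptake, and redundancy between two normally expressed receptors doesn't imply that much reserve.

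The second is the outside stain, because any external bead that streptavidin misses is scored as internal. Serum coating or a tight cell contact could reduce access, but a 3 µm bead offers a large biotinylated surface, and most external beads would need to go unstained to hide the difference. That is unlikely if you wash away the medium and label in cold, biotin-free buffer. Serum opsonins could offer a bypass in other cells, but you have specified that other routes contribute little in yours, and here the serum usefully supplies the bridging ligand protein S.

I would expect high internal counts with scrambled siRNA, nearly the same counts with MERTK or Tyro3 knockdown alone, and a marked drop with the double knockdown. That drop will probably stop short of zero, at a level set mainly by knockdown efficiency. Use the combined MERTK and Tyro3 knockdown as your low-uptake control.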